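An enzymologist would naturally assume that adding plenty of quinone, the electron acceptor, improves a succinate dehydrogenase assay. But I read today that it makes some fungicides look weak, since they and quinone bind at the same place. Potency measured without a rival needn't survive the rival's arrival.

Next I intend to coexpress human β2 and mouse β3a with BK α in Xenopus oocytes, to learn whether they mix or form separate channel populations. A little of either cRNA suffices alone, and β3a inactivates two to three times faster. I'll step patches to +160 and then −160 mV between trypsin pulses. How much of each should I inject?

My subunits also want the same places, four per channel, so their solo potencies can't set the doses. From speed I'd have backed β3a, yet it ends up in the fungicide's position: an equimolar mix looks like β2 alone. I'd have too little β3a signal to separate the models. This bias is unexplained, so I can't calculate it from binding constants as one might for an inhibitor.

I'll have to calibrate it. Using one set of stocks and one oocyte batch, I'll inject α:β2:β3a at 1:1:4, 1:1:8, 1:1:12 and 1:1:24. For a β3a excess R, the effective β2 fraction is s/(s + R). Each model gets just one fitted s for all four mixes before I compare their residuals.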